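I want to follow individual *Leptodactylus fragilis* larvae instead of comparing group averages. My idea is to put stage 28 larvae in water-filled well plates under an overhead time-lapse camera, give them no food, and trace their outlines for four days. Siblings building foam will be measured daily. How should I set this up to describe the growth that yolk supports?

My outlines won't show what is inside. After two days in apparently clean water, these larvae have brown-filled guts and no visible yolk, while their smaller siblings on land remain full of yolk. Faster yolk use probably aids growth, but they probably also swallow something, which may or may not add to it. So I need pictures from underneath, for both groups, at transfer and several matched times within two days. I'll score yolk and other contents separately. If unexplained material appears, I'll name both yolk use and incidental feeding as possible contributors.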